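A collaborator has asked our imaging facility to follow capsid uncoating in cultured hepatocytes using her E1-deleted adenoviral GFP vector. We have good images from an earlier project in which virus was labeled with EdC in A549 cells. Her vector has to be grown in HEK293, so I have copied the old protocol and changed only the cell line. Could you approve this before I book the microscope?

That one change undermines the protocol. EdC's success in A549 does not carry over to HEK293, where you should expect hardly any detectably labeled particles.

Have her use 50 µM 5-vinyl-2′-deoxyuridine from 4 hours post-infection onward. Regular tetrazine dyes detect it poorly, so obtain the intercalating acridine orange–6-methyl-tetrazine, and use it fresh on fixed specimens at 50 µM in PBS for 4 hours at 37°C. GFP shares its channel, so measure that contribution or switch reporters. Book the uncoating sessions once a HEK293 test coverslip shows nucleoside-dependent staining in viral replication compartments.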